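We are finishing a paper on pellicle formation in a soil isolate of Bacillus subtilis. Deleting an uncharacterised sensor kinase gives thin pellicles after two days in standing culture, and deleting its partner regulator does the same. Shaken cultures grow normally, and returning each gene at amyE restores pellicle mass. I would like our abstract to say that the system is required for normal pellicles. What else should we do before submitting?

Build an unmarked strain lacking both genes, and let it decide the abstract. Your thin pellicles could result from the remaining kinase or regulator misbehaving alone. Rescue at amyE reunites the pair, so it cannot exclude this possibility, whose frequency is unknown.

Weigh pellicles from the parent, singles, double and double with both genes restored in one experiment, with empty-vector controls. Keep your claim if the double is impaired and rescued. If its confidence interval rules out a meaningful loss of mass, call the system dispensable under these conditions.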